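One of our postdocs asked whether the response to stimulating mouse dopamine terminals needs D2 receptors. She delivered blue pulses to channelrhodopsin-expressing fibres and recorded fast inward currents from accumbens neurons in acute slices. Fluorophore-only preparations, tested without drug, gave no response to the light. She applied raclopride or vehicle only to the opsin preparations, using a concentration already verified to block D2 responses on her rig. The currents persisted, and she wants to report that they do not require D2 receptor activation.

A rushed review would wrongly reject her conclusion for lacking drugged opsin-free controls. Those controls matter in behaving animals, where a drug that lowers activity can change the reaction to visible light, and the resulting movement can imitate a surviving optogenetic effect. Her recordings come from slices. There is no animal to see a flash, be roused or start walking, so that route to a false response is absent. Her fluorophore-only recordings already address whether illumination alone produces a current on this rig. The ordinary comparison of drug with vehicle in opsin tissue is appropriate.

She should complete it as follows.

1. Confirm that light power, pulse duration, stimulus interval and holding potential stayed constant, and that each cell had a stable response before the solution changed.

2. Apply the same quality criteria to raclopride and vehicle recordings, including a limit on changes in series resistance.

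3. Average several sweeps before application and several after the bath has equilibrated. Measure each evoked amplitude from the holding current just before the pulse, using matching time windows for the two treatments.

4. Calculate each cell's change as amplitude after application minus amplitude before it. Subtract the mean vehicle change from the mean raclopride change. This separates the drug's effect from any rundown during recording.

5. Report that difference and the amplitude remaining in raclopride, both with confidence intervals. Account for cells that came from the same mouse, either by averaging within animals or by using a mixed model.

If a clear current remains under effective blockade, she can report that it does not require D2 receptor activation under these conditions. Saying that raclopride has no meaningful effect on its size is a stronger claim, which needs a narrow interval around zero for the comparison with vehicle. Her conclusion should stay with the synaptic current that she measured, and she can write it up without adding another group of mice.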